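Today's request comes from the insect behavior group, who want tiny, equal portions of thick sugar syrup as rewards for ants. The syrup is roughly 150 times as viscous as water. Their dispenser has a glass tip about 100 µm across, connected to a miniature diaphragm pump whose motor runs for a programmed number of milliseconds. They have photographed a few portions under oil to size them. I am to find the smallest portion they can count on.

I want the strongest push for the shortest workable time. Each shot starts with a stationary motor, and pressure must build past the capillary threshold before syrup emerges. A gentle setting would probably give misses until the pulse was long enough to overshoot. With syrup this thick, full pressure may be the only dependable setting.

I will start at maximum pressure and 10 ms with no restrictor, photograph replicate drops under oil against a scale, and calculate V = πd³/6. If every shot fires, I will trim 1–2 ms at a time until misses or scatter increase, then step back. If 10 ms already fails, I will work upward instead. I will also try longer pulses to find where stability ends, fit volume against time with an intercept inside that window, and verify my choice with new drops.

I should warn the group that the minimum may be around three times that for water, perhaps 70 nL. That guide is thinly supported, so I will calibrate with their actual syrup and repeat whenever the syrup, tip or pressure changes.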